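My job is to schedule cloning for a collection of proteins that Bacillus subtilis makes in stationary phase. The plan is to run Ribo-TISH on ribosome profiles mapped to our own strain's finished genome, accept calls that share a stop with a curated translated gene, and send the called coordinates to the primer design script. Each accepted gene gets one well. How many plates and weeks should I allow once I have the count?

Strain differences under the primers would be the obvious worry, but we're using our own genome, so I can drop that.

What bothers me is that we verify one boundary and then rely on both. A filter that never examines extent will let a stub through as readily as the real thing, and everything downstream will treat it as complete.

Our verified boundary is the stop, while the forward primer depends on the unverified start. Ribo-TISH mostly calls short fragments inside genes when given bacterial data, and any that are in frame will pass. So the count would overstate how many proteins we have properly located, perhaps by about tenfold. I could book weeks of work and fill the plates with C-terminal scraps.

I can't schedule from shared stops, then, because they don't show that the genes were recovered. I'll keep that condition for frame, and add that the call and the coding region must each cover at least 70% of the other, using `bedtools intersect -u -s -f 0.7 -r` with the genes as `-a`. I'll run 0.01 and 0.9 as well. If the count plunges from loose to strict, I'll look at the lost genes in a browser, and try DeepRibo or REPARATION if they hold fragments. Even a good overlap won't prove an exact start, so the starts of the passing calls will need checking before we order primers. I'll work out plates and weeks from the number passing at 70%.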